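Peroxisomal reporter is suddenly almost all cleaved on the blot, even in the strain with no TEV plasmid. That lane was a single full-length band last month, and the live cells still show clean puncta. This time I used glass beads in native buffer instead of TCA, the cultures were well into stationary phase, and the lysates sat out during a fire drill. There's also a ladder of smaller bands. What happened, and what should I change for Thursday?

Your reporter was almost certainly chewed up in the lysate by vacuolar proteases. They are abundant in stationary phase, bead beating releases them, and the fire drill gave them time. The ladder and clean puncta both fit, and an exposed linker can be cut to mimic the TEV product.

For Thursday, harvest at OD 0.5 to 1 straight into cold TCA, 10 to 20% final. Bead beat in TCA, wash the pellet with acetone and heat in sample buffer, adding Tris base if it turns yellow. If you need native lysate, keep it ice cold with fresh 1 mM PMSF and a cocktail containing pepstatin.

Include a stationary no-TEV sample in TCA. If only that one is still cleaved, pexophagy contributed, and harvesting in log phase avoids it.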